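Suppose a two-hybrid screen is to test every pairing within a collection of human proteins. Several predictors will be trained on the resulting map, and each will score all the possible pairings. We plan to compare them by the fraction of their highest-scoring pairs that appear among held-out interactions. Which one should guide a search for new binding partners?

Each protein is also paired with itself. If self-pairs fill a fraction f of a top list, its precision is f × (self-pair precision) + (1 − f) × (partner precision). As f nears one, partner finding drops out, so a model can score well and confirm well while offering almost no partners. In one human map, self-pairs are positive about forty times as often as other pairs. That this drives such scores is likely, but is an assumed step. Count f for each model, compare self-pairs and other pairs separately, and pick partner experiments from the ranking without self-pairs.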